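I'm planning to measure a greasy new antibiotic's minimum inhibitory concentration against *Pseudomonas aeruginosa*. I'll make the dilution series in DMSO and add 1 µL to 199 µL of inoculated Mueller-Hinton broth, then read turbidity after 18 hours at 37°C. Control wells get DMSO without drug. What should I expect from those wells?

Expect full growth. Your baseline does contain a solvent, and a carrier that acts like the drug can use up the response you hope to see. That is why mouse studies need vehicles chosen for inactivity: 40% PEG400 stops this organism growing, and with 5% DMSO it can lower organ counts and inflammation even from a remote injection, masking benefits that matched controls cannot recover.

However, that requires an active dose. You have no PEG, and your final DMSO is 0.5%, within the customary 1% limit for susceptibility testing and far below the roughly 8% that prevents growth. Run the plate as planned, and report the lowest drug concentration with no visible growth.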